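A cardiac researcher would naturally take a dark cell in an αSMA reporter mouse to be an unactivated fibroblast. Soon after a heart attack, though, most cells containing this activation protein are still dark, probably because the reporter trails it. The "negative" group is contaminated, and differences shrink. Any incomplete label can hide its targets among the comparison cells.

Exercise

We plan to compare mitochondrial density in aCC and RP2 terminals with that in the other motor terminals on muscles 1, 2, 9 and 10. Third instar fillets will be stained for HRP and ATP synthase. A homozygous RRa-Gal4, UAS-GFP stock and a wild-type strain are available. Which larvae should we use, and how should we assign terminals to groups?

Solution

Assigning by fluorescence defines one group by an absence of signal, so every missed target joins the wrong side. RP2 terminals correspond to the activated but dark fibroblasts. If unlabelled, they would be counted as "other", and a density peculiar to RP2 would be blurred or credited to its neighbours.

In the heart, a later harvest improves coverage. Here the known variable is dosage, probably because expression in RP2 is weak. Third instars with one driver-GFP chromosome can show only aCC, on muscle 1. Those with two also show RP2, on muscles 2, 9 and 10. Offspring of a cross to wild type should therefore be treated as labelling aCC alone.

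Dissect the homozygous stock itself. Not every lab sees the same pattern, so first record the fraction of hemisegments with green terminals on each muscle. Assign terminals by GFP only in hemisegments where both neurons are visibly labelled.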